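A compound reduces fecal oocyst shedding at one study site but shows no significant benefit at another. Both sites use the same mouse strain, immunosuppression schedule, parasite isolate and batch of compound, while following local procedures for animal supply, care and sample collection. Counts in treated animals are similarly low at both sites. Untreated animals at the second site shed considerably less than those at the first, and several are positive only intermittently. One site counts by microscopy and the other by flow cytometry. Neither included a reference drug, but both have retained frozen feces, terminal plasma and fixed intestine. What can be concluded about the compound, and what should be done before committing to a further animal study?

The compound is promising but unconfirmed. The second site's controls shed too little to reveal a benefit, so that study is inconclusive. Similarly low treated counts do not establish replication, since both could be at the assay floor.

The main explanations, likeliest first, are:

- Infection was weaker at the second site. Compare mice per cage, since immunosuppressed mice housed alone can shed far fewer Cryptosporidium oocysts than grouped mice, sometimes none detectably. Also check supplier, age and oocyst storage, plus flooring and cage changes, which affect fecal re-exposure.
- Collection or counting missed oocysts. Exchange blinded feces and spiked negatives, run both methods, and add qPCR because freezing can damage oocysts.
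- Immunosuppression was weaker despite the shared schedule. Check dosing records and assay plasma for both immunosuppressant and compound, allowing for time since dosing.

The most decisive check is to have one blinded reader score ileal parasite burden from both sites. Heavy colonization in the second site's controls implicates fecal measurement, whereas sparse colonization implicates the model. Lower tissue burden in treated animals would independently support efficacy.

Then harmonize whatever differed and agree on one assay and a minimum acceptable control burden. If the second site housed singly, try cages of four, separating mice only briefly for sampling. Confirm consistent shedding in a small untreated pilot before repeating with a reference drug such as paromomycin and several cages per arm. If the pilot fails, use the first site's supplier and husbandry.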